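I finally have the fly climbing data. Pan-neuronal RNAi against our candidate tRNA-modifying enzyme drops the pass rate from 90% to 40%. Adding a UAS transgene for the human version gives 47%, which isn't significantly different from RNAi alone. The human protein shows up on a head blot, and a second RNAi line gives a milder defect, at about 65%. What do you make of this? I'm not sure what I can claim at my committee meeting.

You can claim that two RNAi lines impair climbing, which supports a neuronal requirement for the gene, provided they target different regions and both differ from driver-only and UAS-only controls. You haven't shown rescue, but that doesn't establish an off-target effect or a lack of conservation.

My leading explanation is that the human protein works poorly in flies. Many tRNA-modifying enzymes need a partner subunit, and the fly partner may be too scarce or too divergent to support the added protein. A blot of total protein shows neither solubility, activity nor correct localisation. Alternatively, the stronger line may add off-target toxicity to a real, milder phenotype. Human overexpression could also be harmful, which you can check by driving it alone.

The most decisive next cross uses an RNAi-resistant fly cDNA. If that rescues, the phenotype is specific, and you can try co-expressing any human partner. If it doesn't and the enzyme has an obligate partner, test the two fly subunits together, with a partner-only control, since even the fly protein may fail when expressed alone. If there is still no rescue, test the second line for rescue and turn to a mutant or neuronal CRISPR. Include RNAi plus UAS-GFP, since GAL4 dilution alone could produce a seven-point gain.

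Meanwhile, run qPCR on heads from both lines. Weaker knockdown in the milder line would fit a dose effect. Measuring the tRNA modification would show whether the human enzyme is active.

For the committee, I'd say: "Neuronal knockdown with two RNAi lines impairs climbing. The human transgene is expressed but did not significantly rescue, and rescue with the fly gene is next."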